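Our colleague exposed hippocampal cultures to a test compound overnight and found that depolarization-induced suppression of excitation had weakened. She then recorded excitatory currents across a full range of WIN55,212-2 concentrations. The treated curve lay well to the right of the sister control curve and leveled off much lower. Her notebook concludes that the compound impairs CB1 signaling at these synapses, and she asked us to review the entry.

Her conclusion stands. WIN misleads when an unchanged curve is taken as proof of healthy CB1, because such an efficacious agonist can work normally despite substantial impairment, probably through spare receptors. That outcome would call for testing the endocannabinoid 2-AG and the partial agonist THC. Her curve, however, shifted and flattened, so the deficit is already visible. She should fit logistic curves, compare EC50 and maximum, and report reduced function. Labs differ on how readily WIN reveals impairment, so she should check any future normal curve against those two agonists.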